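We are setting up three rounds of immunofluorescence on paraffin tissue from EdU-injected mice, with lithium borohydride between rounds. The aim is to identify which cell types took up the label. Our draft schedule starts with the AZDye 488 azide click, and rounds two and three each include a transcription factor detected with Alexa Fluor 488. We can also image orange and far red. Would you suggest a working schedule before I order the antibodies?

Most people would bleach after the click and reuse green, adding another treatment if necessary. That works for Alexa Fluor 488 antibodies, but EdU-bound AZDye 488 stays bright, so labeled nuclei would seem to express both transcription factors.

Order those antibodies with bleachable orange or far-red dyes and leave green to EdU. Alternatively, finish all green antibody rounds, bleach, check that they have cleared, and click last, since the reaction tolerates earlier borohydride. The surviving fraction has not been established, so take an image after every bleach with the upcoming round's settings.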